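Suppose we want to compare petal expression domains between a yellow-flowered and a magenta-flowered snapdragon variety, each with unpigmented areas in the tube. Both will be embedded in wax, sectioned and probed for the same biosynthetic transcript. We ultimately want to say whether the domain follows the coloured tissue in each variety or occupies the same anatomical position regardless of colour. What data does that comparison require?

Start from how each observation arises.

The hybridization signal comes from cells in one thin slice, at the end of processing. Asking whether it follows colour means asking which parts of that slice were pigmented. A fresh photograph records the overall pattern, but on a curved surface.

Next, follow the pigment. Both the yellow aurone glycosides and the magenta anthocyanins are water-soluble, which suggests that fixation and dehydration should leave nothing. Yet in snapdragon both can remain visible in wax sections, and can go during dewaxing and the treatments after it, although the evidence is modest.

Colour and signal can thus be visible in the same cells at different times. It follows that we need two images linked by a section identifier, one taken in wax and one after development.

Finally, seeing some pigment does not imply that all of it survived. Colour in wax marks pigmented tissue, whereas its absence does not prove that tissue was white.

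For each variety, then, cut across coloured and pale regions, photograph any colour before dewaxing, hybridize, and pair the images. Build the comparison between varieties on those pairs.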